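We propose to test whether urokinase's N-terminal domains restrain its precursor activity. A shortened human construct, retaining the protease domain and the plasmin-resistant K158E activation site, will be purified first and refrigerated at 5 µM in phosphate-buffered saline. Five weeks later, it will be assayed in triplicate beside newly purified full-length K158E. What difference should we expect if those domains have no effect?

**Review.** The two preparations differ in age as well as design. Unstabilised material can keep converting while it waits, so the older sample holds more product. Even in deep-frozen plasma, apolipoprotein F gradually leaves its carrier particles, which distorts comparisons between old and new samples.

Here the product would be active enzyme. The shortened construct could read higher even if the domains do nothing, falsely supporting your hypothesis.

Full-length K158E can be cut after residue 158 at 4 °C, apparently by urokinase itself, and the resulting activity looks intrinsic. I suspect that your construct behaves similarly, since it keeps both the site and the catalytic domain. Settle this by assaying an uninhibited aliquot fresh and at five weeks.

For the comparison itself, purify the proteins together and store both with 10 mM benzamidine. Remove it by size exclusion immediately before each session, assay at once, and check both against their starting rates.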